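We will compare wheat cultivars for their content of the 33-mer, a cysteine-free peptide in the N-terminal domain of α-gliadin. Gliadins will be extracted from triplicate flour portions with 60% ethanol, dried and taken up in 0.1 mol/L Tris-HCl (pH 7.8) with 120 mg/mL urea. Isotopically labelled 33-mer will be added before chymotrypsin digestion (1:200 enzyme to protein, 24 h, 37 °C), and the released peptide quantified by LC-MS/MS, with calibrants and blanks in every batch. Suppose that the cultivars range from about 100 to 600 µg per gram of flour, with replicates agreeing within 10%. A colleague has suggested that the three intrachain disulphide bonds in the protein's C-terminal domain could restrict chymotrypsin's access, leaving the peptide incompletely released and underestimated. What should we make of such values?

I start with what the labelled standard can correct. It is a free peptide, so it follows losses and ionisation, but it cannot tell me whether the native 33-mer was completely cut out of its protein. The colleague's concern therefore deserves a look, and close replicates don't answer it, since incomplete digestion can be reproducible.

Why do digestion protocols usually include reduction? They are built around compact globular proteins, where disulphides keep cleavage sites buried or tether the resulting fragments. Does either apply here? The 33-mer lies in the repetitive, proline- and glutamine-rich N-terminal region of α-gliadin, which is flexible and exposed. It has no cysteine, so once its flanking sites are cut, it is free even if the C-terminal domain remains intact.

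For the disulphides to matter, that separate domain would have to shield those sites in a substantial fraction of molecules for a full 24 hours in about 2 mol/L urea, which helps disperse gliadin while leaving chymotrypsin active. I find that unlikely. To create a sixfold spread, the shielding would also have to vary greatly between cultivars, although the disulphide arrangement is conserved. Differences in the abundance of α-gliadins carrying this sequence explain the range much more readily.

I would take the values of 100 to 600 µg/g as sound measurements of the 33-mer released from the extracted gliadins, and differences well beyond the replicate scatter as real differences between these flours. The disulphides give me no reason to adjust them or to add reduction and alkylation.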